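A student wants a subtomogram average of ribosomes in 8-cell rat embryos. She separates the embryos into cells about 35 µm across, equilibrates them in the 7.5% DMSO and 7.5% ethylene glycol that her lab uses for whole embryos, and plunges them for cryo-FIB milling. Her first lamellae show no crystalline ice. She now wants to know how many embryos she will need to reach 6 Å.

The cells are less than half as wide as a whole embryo, yet they still receive the whole-embryo dose of cryoprotectant.

**1. Why change a condition that gives good ice?**

Smaller samples cool faster and need less protection. The surplus reduces contrast between protein and solvent, which impairs particle alignment, and no ice check reveals it. Mouse blastomeres of this size vitrify reliably in 2.33% of each agent, but incompletely in 1.75%. That threshold is not established for rat, so she should test 2.33% and doses on either side, keeping the lowest that reliably gives vitreous lamellae.

**2. How should she prepare the grids?**

She should start from the mouse procedure, aiming to plunge within ten minutes of starting dissociation.

- Remove the zona in acidic Tyrode's for about 10 seconds, and wash five times in KSOM.
- Incubate in PBS with 0.5% trypsin and 1 mM EDTA for up to 2 minutes at 37°C.
- Wash briefly five times in PBS with 4% BSA and 0.5 mM EDTA, and dissociate there with a 50 µm pipette.
- Incubate in KSOM with 1.75% of each agent for 3 minutes, then at the test dose for 3 minutes.
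- Place cells in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids, well apart because clusters vitrify poorly.
- Blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane.

**3. How does she judge the data and budget embryos?**

She compares contrast at matched thickness and defocus, then plots 1/d² against ln N, for resolution d and particle count N. The slope is 2/B, and a smaller B is better. She extrapolates to 6 Å and divides the required particles by her yield per embryo. To check for dissociation damage, she confirms that reaggregated cells form blastocysts and that her average matches an intact-cell map.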